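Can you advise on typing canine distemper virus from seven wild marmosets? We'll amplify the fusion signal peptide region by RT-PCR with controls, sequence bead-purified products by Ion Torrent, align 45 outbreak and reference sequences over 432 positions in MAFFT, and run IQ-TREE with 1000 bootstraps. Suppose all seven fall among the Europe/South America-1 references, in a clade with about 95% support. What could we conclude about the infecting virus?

I first wonder whether 432 positions can carry enough information. In a conserved gene they might not, but the fusion signal peptide region is among the most variable parts of the distemper genome. Lineages differ there by roughly 10% or more, which means dozens of substitutions. The assignment would be fragile if it rested on only a few sites, and both that divergence and the 95% support argue otherwise. The short length mainly limits resolution within the lineage.

Then I ask what the handling does to the sequence. Reverse transcriptase and polymerase introduce scattered errors, which largely disappear in a consensus. Primers overwrite their binding sites, so I would trim them. The beads select by size and have no meaningful lineage preference. Ion Torrent tends to miscount homopolymers, and MAFFT will place gaps around those errors, but they show up as frameshifts and IQ-TREE treats gaps as missing data. None of these steps plausibly creates dozens of substitutions matching one particular lineage.

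The positive control could do something more, by supplying template to the samples. For that to explain the tree, it would have to belong to this lineage and dominate all seven products while leaving the negative controls clean. I think that unlikely, and comparing its sequence with the samples is easy. A usual Onderstepoort-type vaccine control would fall in America-1 anyway.

I would conclude that all seven marmosets carried canine distemper virus of the Europe/South America-1 lineage, as typed by the fusion signal peptide region, consistent with a field virus and distinct from the classical vaccine strains. Near-identical sequences would also fit a shared outbreak. They would not by themselves establish a single introduction, a dog source or transmission between marmosets, which would need longer sequences and local epidemiological sampling.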